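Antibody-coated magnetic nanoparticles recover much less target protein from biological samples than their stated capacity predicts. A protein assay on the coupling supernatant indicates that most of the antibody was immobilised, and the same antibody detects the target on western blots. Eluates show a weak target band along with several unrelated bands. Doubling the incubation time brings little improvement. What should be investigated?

First check whether the antibody binds the native target, since a western blot only demonstrates recognition of denatured protein. Disappearance from the coupling supernatant also says nothing about activity, and stated capacities are usually best cases.

The quickest comparison is to capture purified native target from buffer and from spiked sample, alongside the same antibody on protein A/G beads. Blot the input, unbound fraction, eluate and an SDS-boiled bead aliquot, then interpret them as follows:

1. If both bead types fail in buffer, the epitope is probably buried. Switch to an antibody validated for immunoprecipitation.
2. If only protein A/G works, coupling has probably inactivated, crowded or misoriented the antibody. Lower the loading or use Fc-directed attachment.
3. If capture fails only in sample, suspect adsorbed proteins or a binding partner masking the interaction. Dilute fivefold, preclear, and consider PEG-coated particles.
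4. If the spike recovers well, endogenous target may be scarce or complexed. Quantify it before scaling up.
5. If target leaves the sample but misses the eluate, check the boiled beads and washes. Strengthen elution or lengthen magnetic collection accordingly.

The extra bands probably reflect nonspecific adsorption, which control IgG particles will reveal. Try washing with 0.05% Tween 20 and 300 mM NaCl. Bands near 50 and 25 kDa on reducing gels are probably shed antibody.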